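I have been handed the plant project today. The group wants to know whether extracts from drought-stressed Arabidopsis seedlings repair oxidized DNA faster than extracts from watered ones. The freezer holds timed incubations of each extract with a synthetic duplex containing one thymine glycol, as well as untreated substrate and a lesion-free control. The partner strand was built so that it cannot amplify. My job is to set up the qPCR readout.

I need unrepaired strands to amplify late. Simply flanking the site would let read-through blur weak repair, so I will run my primer over the lesion, with an A facing it and exactly one more base beyond. That should buy five or six cycles, provided I use non-proofreading Taq. A proofreading enzyme would leave me about one. I cannot assume the optimum transfers to our sequence, so before thawing samples I will try ends from −1 to +2 on both pure templates and keep the widest gap with efficient control amplification.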